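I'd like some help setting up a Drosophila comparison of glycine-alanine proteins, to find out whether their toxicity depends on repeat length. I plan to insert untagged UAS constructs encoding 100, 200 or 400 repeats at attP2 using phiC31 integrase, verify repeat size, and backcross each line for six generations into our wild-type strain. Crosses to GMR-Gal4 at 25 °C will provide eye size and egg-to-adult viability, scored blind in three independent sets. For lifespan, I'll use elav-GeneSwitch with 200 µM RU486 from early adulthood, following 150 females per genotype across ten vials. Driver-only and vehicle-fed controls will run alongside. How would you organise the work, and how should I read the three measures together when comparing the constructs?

My first thought is whether a line could differ for reasons other than its repeats. Position effects can be large with random insertion, but all three constructs sit at attP2 and share the same surroundings. Six backcrosses remove roughly 98% of unlinked background, and the linked region should be largely shared. A stray mutation would have to survive that and have a substantial effect, which is unlikely. Even then, it would usually show in vehicle-fed siblings too.

I also wonder whether longer repeats will accumulate to different levels. They may, but with the same promoter and site, that is largely a consequence of length. It would limit a claim about toxicity per molecule without undermining your comparison.

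I'd therefore go ahead as planned. I'd confirm repeat sizes after backcrossing, bring the drivers into the same background, and run all genotypes together at matched larval density. For each GMR set, I'd count eggs and emerging adults, then measure eyes in flies of the same sex and age. For lifespan, I'd split mated siblings between RU486 and vehicle, aiming for 150 per treatment, and transfer and score them every two to three days.

I'd read eye size as local developmental toxicity, and viability as developmental harm that probably reflects GMR activity outside the eye. Where viability is low, the surviving flies may understate eye damage. Lifespan measures toxicity in adult neurons, so I'd compare each line's RU486 effect relative to its vehicle control, allowing for any drug effect in driver-only flies. I'd keep the three measures separate, since glycine-alanine is often mild in the eye while still shortening life. Consistent differences between constructs support length dependence, even if the longest is not the worst, and different rankings across assays suggest that the effect depends on tissue or stage.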